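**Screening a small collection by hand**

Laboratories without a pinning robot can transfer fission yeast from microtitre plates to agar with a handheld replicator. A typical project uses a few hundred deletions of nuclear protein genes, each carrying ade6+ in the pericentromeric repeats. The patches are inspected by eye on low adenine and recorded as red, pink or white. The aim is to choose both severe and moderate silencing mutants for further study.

Derepressing ade6+ restores adenine synthesis, which both reduces red pigment and permits growth without adenine. Either change reveals severe defects, but pinkness may have unrelated causes. Expect moderate growers to be several times richer in known silencing genes than pink strains.

Stamp the collection onto adenine-free PMG and incubate until a sir2Δ control outgrows wild type. Classify growth as strong, intermediate, marginal or wild type. Retain the first two classes entirely, with no colour requirement or allowance for pink patches. Because supporting evidence is limited, check where your collection's known silencing genes fall.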